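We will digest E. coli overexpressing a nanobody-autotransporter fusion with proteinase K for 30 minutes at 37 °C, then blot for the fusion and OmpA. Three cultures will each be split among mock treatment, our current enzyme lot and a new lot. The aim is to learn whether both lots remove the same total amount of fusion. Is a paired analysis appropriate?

The design resembles those in which a treatment removes more than intended and the extra loss is misread. Antibody fragments, for instance, possibly fall off an influenza antigen during purification, making their binding sites seem unused.

To mislead, such loss must be credited to the wrong source. That happens in display assays, where a difficult fusion can leave OmpA nearly intact while almost half the soluble periplasmic SurA is digested. Exposure then requires loss beyond SurA's, backed by surface staining.

Internal digestion may well occur here too, but the authors ask only how much fusion each lot removes, and molecules cut anywhere count towards that total. The paired analysis is appropriate. Divide each digested signal by its mock, and report the within-culture difference between lots with its confidence interval.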